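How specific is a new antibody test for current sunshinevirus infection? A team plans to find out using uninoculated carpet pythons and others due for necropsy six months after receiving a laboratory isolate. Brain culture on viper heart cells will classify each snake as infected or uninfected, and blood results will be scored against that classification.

Specificity equals TN / (TN + FP), where TN counts uninfected snakes testing negative and FP counts uninfected snakes testing positive. Both counts depend on the reference identifying uninfected animals correctly.

Culture detects infection only when the submitted specimen yields virus. At six months, carpet python brain does not do so routinely, although it bears the most consistent lesions. Infected snakes therefore enter the uninfected column. Each one that the antibody test correctly detects increases FP, making a good test appear poor.

The reference consequently needs productive specimens. Collect oral-cloacal swabs weekly into 3 mL of sterile phosphate-buffered saline, select high loads by quantitative PCR, and culture the fluid after 0.45 µm filtration. These yield virus. At necropsy, culture liver and kidney, which often do.

Some infections still escape, so culture alone cannot fill the uninfected column. Use culture-positive snakes to assess sensitivity, list inoculated but culture-negative snakes as unresolved, and calculate specificity from the unexposed, PCR-negative animals.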